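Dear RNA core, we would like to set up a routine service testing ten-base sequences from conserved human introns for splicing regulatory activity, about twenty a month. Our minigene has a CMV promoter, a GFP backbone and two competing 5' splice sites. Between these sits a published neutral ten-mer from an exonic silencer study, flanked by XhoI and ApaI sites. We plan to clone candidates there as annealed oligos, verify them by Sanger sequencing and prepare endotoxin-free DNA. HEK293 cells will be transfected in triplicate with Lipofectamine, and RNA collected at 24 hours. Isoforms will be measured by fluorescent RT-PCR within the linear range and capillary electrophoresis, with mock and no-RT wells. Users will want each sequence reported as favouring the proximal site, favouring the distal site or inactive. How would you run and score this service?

Your three categories all depend on what counts as no effect, so the reference deserves more attention than the bench work. Measuring both isoforms in one reaction largely cancels differences in transfection, linear-range PCR limits amplification bias, and capillary sizing should reveal cryptic splice sites introduced by a candidate. Equal insert lengths also keep the spacing between the competing sites constant.

The obvious approach is to score each candidate against the existing ten-mer. However, being neutral in an exonic silencer study may only mean that it failed to silence in that setting. It could still act as an enhancer, or bind something that matters between these splice sites. Every candidate replaces it, so you measure both the loss of that sequence and the gain of another. If it favours the proximal site, inactive candidates will consistently appear to favour the distal site. Triplicates would make that error more convincing, and mock and no-RT wells cannot reveal it.

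Cloning junctions pose a related risk. Splicing factors recognise motifs of only a few bases, and the ApaI site begins with GGG, so a candidate ending in guanines could create a longer G run that recruits hnRNP F or H. That activity would belong partly to the vector. Testing intronic sequences here is otherwise reasonable, provided the calls describe this reporter in HEK293 cells.

I would run your workflow with two additions. First, include roughly eight to twelve unrelated ten-mers predicted to lack regulatory motifs, alongside the parent, in every batch, checking initially that they cluster and leave room for shifts both ways. Score the log ratio of proximal to distal product against their median, calling a direction only when a candidate reproducibly falls outside their spread, and otherwise reporting it as inactive in this reporter. Second, retest hits with different flanking bases when a junction creates a plausible motif. I am fairly confident that a single unvalidated reference is the main risk of systematic miscalls.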